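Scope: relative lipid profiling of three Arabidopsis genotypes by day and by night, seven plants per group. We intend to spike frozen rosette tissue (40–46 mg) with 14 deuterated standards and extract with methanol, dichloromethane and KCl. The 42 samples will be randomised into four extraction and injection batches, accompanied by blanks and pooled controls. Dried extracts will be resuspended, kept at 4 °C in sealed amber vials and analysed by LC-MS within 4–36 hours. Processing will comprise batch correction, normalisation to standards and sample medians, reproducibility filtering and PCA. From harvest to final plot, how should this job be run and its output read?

Let's follow the lipids from the leaf. Wounding or thawing lets phospholipase D make phosphatidic acid, or phosphatidylmethanol once methanol is present. Fast freezing and immediate mixing into cold solvent should limit this, and those products will tell us if we need a hot isopropanol quench.

Most lipids then enter the lower dichloromethane phase, although very polar sphingolipids are largely left behind. Sealed, dark storage at 4 °C for 36 hours should change little. Could drift create group differences? It would have to track genotype or harvest time, which randomisation makes unlikely, and pooled controls let us correct it. Residual noise should obscure only small effects.

We can run the job as planned. We freeze immediately, harvesting night plants under dim green light, then grind and weigh frozen, spike, extract and dry under nitrogen. We represent every group in each batch and inject pools regularly. After correction and normalisation, we remove blank features and those varying by more than about 30% in pools, then log-transform and scale. In the PCA, we look for tight pools and intermixed batches before interpreting group separation, then test genotype, time and their interaction per lipid. Differences describe relative composition, since median normalisation removes overall abundance shifts.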